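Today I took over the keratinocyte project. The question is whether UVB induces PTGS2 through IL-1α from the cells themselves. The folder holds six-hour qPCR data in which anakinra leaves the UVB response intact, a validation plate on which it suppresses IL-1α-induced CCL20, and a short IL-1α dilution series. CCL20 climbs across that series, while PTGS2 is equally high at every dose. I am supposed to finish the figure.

PTGS2 is already at its ceiling at the lowest IL-1α dose. It therefore saturates well before CCL20, and anakinra could remove most receptor activity without moving it. The CCL20 plate cannot validate this negative.

I will extend the dilutions until PTGS2 reaches baseline. Locating the inhibited CCL20 value on its own curve will tell me how much effective IL-1α escaped blockade, and I can then see what that amount does to PTGS2.

Above all, I need a nontoxic anakinra dose that brings PTGS2 itself near baseline against a fully inducing IL-1α challenge covering plausible release after UVB. With that dose I will repeat sham, UVB and IL-1α, each with and without anakinra. I will also knock down IL-1α and assay it in lysate and medium, remembering that a small remainder could sustain induction.

If UVB still works under verified blockade, the figure can support independence from the receptor in these conditions. For now, its legend must say that adequate blockade is unproven and a role for IL-1α remains open.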